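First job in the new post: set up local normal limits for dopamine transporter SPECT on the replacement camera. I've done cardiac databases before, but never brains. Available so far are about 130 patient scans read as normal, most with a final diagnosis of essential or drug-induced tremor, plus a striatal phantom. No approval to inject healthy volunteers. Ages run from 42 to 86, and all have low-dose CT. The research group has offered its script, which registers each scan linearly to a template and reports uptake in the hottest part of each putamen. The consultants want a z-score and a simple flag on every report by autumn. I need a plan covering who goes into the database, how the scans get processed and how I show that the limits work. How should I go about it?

Your 130 scans should suffice as a clinical reference group.

1. Include replacement-camera scans with blinded normal rereads and nondegenerative follow-up. Exclude interfering drugs, striatal infarcts and motion.
2. Fix acquisition and OSEM reconstruction with CT attenuation correction. Check linearity with the phantom.
3. Use the script, inspecting every overlay. Linear registration leaves small heads with oversized striata, so a fixed hottest-voxel count inflates their uptake. If the count is fixed, multiply it by DET^0.6, where DET is the native-to-template volume enlargement, and check that uptake's trend with DET weakens.
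4. Regress on age, adding sex and DET if useful. Calculate z-scores from the residual SD.
5. Flag the worse putamen below about -2, expecting 3 to 4% of normals to trigger because you test both sides.
6. Cross-validate, then test locked limits on independent cases, ideally 50 normal and 50 abnormal, reporting sensitivity and specificity with confidence intervals.

Run silently alongside visual reads before launch, and mark ages outside 42 to 86 as extrapolated.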